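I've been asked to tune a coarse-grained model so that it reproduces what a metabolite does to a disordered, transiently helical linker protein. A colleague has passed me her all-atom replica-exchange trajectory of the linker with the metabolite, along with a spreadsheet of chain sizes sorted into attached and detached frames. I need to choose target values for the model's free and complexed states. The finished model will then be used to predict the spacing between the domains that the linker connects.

Whatever error goes into my free-state target will be fitted into the model, so I should settle that first. The detached frames are convenient, but their radius of gyration (Rg) could exceed the ligand-free value by about 1 Å, however converged they look. I might then build in a contraction that never happens and carry it into every spacing prediction. The evidence for such offsets is slim, so I need to measure ours.

I will run the linker alone with her force field, box, temperature ladder and run length, and take my free-state targets from its unscaled replica. Complexed targets will come from her unscaled frames with heavy-atom contacts within about 6 Å. I will fit a size change only if Rg(bound) − Rg(alone) exceeds the blocking errors combined in quadrature, and I will record how far the detached frames miss the new reference.

Matching means could still miss a growing compact helical population. I will therefore compare −RT ln P(Rg, Sα) between the two ensembles, with Sα smoothly counting helical six-residue windows. Any population shift that exceeds error and survives moving both state boundaries becomes another target.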